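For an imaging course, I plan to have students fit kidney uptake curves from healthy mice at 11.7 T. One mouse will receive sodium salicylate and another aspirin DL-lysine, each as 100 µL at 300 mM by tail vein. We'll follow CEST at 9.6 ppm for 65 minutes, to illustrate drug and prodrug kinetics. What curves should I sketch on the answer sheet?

The exercise compares a substance with its own precursor, but observes them in just one organ. The familiar classroom picture, in which the precursor's curve is lower and later, assumes that conversion is the slow step and that everything else is equal. Once conversion is quick, the curves can be shaped mainly by how each compound gets to that organ.

Mouse esterases need only minutes to turn CEST-silent aspirin into visible salicylate, much less time than the kidney signal takes to develop. A sketch with aspirin lagging would have the order backwards, and students with sound data would think they had botched an injection.

Draw both curves below 2% at 6 minutes, and have both peak at 30–40 minutes. Make the aspirin curve the steeper one, reaching about 15%, and let sodium salicylate reach about 5%. Label the heights as approximate, because the supporting data are sparse and single mice will vary.

In the answer, state that injecting the detected molecule does not guarantee the largest signal. Accept improved delivery, perhaps through weaker albumin binding, as a hypothesis. Have the students report each curve's slope, peak height and peak time, and tell them not to derive a hydrolysis rate from the difference.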